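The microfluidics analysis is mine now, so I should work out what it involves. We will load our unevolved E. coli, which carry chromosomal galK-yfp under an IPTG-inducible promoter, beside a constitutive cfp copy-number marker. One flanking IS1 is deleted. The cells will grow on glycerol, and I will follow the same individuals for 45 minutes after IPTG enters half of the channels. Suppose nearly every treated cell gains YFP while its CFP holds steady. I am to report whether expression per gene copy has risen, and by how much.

More yellow with no more cyan is a pattern I associate with miscounted copies, so let me recall when that happens. In E. coli with a galK-yfp-cfp cassette evolving in 0.1% galactose, some lineages gain galK copies while CFP stays ancestral, even with a flanking IS1 removed. The duplicated segment probably stops short of the marker. However it forms, it starts in a rare cell, whose descendants need generations of selection to become common.

Here I am watching the same cells for 45 minutes, and each one is its own baseline. No rare lineage can replace the others in my data, and spontaneous amplifications do not appear in nearly every cell at once when IPTG arrives. The brightening is induction, and the ordinary ratio analysis answers the question.

These are my steps:

1. I will image both colors before the switch and every five minutes afterward, keeping illumination and exposure fixed.

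2. I will segment and track the cells, assigning any daughters to their mother's trace.

3. For each frame, I will subtract background and take mean intensity over the cell area in each color, so that a larger cell does not count as a brighter one.

4. I will divide YFP by CFP for each cell and time point.

5. I will divide each cell's final ratio by its starting ratio to obtain its fold change.

6. I will take the median fold change in the treated channels and divide it by the median in the untreated channels, which accounts for shared bleaching and drift.

7. I will summarize that value across independent runs, treating each run as one replicate.

I will use CFP as the normalizer, as planned, and report the result as the fold increase in reporter expression per copy after 45 minutes of induction.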